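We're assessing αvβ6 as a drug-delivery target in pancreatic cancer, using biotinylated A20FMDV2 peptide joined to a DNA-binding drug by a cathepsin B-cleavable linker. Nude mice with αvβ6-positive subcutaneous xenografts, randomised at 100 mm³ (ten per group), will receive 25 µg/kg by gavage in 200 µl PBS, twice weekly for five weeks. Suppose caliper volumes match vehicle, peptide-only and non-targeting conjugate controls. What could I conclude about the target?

I start with what these comparisons are meant to isolate. The targeted and non-targeting conjugates should differ only in αvβ6 binding, but that difference can show itself only if intact conjugate reaches the tumour. It is tempting to think that delivery losses cancel because every group is dosed alike. If the loss is nearly complete, though, every group effectively receives vehicle.

That makes gavage my main concern. A20FMDV2 is a linear 20-residue peptide, given here in PBS without protection. It will meet pepsin, then pancreatic and brush-border proteases, and it contains arginine, lysine and leucine residues that offer ready cleavage sites. Biotin may protect one end, but it won't prevent internal cuts. Any surviving conjugate is several kilodaltons and will cross the intestinal lining very poorly. Payload released and absorbed on the way would have lost its targeting.

Could a very potent drug compensate? For a 20 g mouse, the dose is 0.5 µg, or roughly 0.1 nmol of conjugate. I would expect intact oral availability to be well below 1%, leaving less than about a picomole for the whole animal, subject to rapid renal clearance and further proteolysis. I would need a substantial fraction absorbed to trust this dose as a test, and repeating it twice weekly won't build up a rapidly cleared peptide.

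So I could conclude essentially nothing about αvβ6 as a target. Matching tumour volumes are what I would expect even if it were excellent, and they show only that this oral regimen is inactive, most likely because the conjugate never arrived. I would repeat the study intravenously, or intraperitoneally with exposure confirmed, keeping the same controls. First I would run a small tolerability pilot, measuring intact conjugate in plasma and checking tumours for biotin uptake and DNA damage such as γH2AX. A negative result would begin to count against the target only once adequate tumour exposure had been shown.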